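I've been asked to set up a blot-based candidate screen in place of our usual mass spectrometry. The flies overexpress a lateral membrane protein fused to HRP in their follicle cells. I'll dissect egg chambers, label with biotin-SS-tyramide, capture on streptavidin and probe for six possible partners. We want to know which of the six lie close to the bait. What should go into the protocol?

A band can't tell me where its protein was labelled. In these cells, the standard minute at 500 µM puts most biotin on the basement membrane, micrometres from a lateral bait, even with blank controls. Switching to blots won't change that.

I'll soak the chambers in 10 µM substrate for 30 minutes, add 1 mM hydrogen peroxide for one minute, and quench. That dose places the label at the bait. Since my construct is new, I'll co-stain bait and biotin, adjust the dose until most signal coincides, and blot only material labelled that way.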